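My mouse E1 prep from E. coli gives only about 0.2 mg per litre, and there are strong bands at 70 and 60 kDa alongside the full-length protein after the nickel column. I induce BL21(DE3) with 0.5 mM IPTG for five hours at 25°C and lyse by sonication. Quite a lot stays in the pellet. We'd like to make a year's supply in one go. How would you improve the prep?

I'd induce colder and follow the nickel column with covalent capture on ubiquitin agarose. The pellet suggests misfolding, while the 70 and 60 kDa bands are probably DnaK and GroEL. They could also be E1 fragments, which a positive anti-His blot would support, but ubiquitin capture selects active enzyme either way.

1. Grow fresh transformants to an OD600 of 0.6, cool to 16°C, and induce with 0.1 to 0.2 mM IPTG for 18 to 20 hours. Compare your strain with Rosetta 2(DE3) in small cultures, in case rare codons are limiting.

2. Lyse in 50 mM Tris pH 8, 300 mM NaCl, 5% glycerol, 10 mM imidazole, 0.5 mM TCEP and EDTA-free protease inhibitors. Use lysozyme and brief sonication on ice, as E1 tolerates heating poorly.

3. Bind to about 0.5 ml of nickel resin per litre of culture, since excess resin collects contaminants. Wash with 20 mM imidazole plus 5 mM Mg-ATP to release chaperones, then elute with 250 mM imidazole.

4. Desalt into 50 mM Tris pH 7.5 without reductant, add 2 mM ATP and 5 mM magnesium chloride, and bind to ubiquitin agarose for 30 to 60 minutes at room temperature. Wash with 0.5 M KCl and elute with 10 mM DTT at pH 8.5 to 9, neutralising promptly. If you lack the resin, use anion exchange followed by gel filtration.

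5. Exchange into 20 mM HEPES pH 7.5, 100 mM NaCl, 10% glycerol and 1 mM DTT. Snap-freeze single-use aliquots at 5 to 10 µM and store at −80°C.

Take one litre all the way through before scaling up, and test a thawed aliquot for ATP-dependent E2 charging on a non-reducing gel. If solubility stays poor, grow more culture rather than refolding the pellet.

You may need less than you think. One milligram supplies about 4,000 reactions of 20 µl at 100 nM, so six litres could well cover the year.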